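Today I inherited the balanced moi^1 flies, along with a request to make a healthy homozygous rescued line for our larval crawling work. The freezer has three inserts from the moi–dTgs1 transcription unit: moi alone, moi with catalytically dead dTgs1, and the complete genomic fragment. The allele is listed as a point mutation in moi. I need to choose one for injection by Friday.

The allele's name doesn't tell me everything these flies lack. Both proteins come from one RNA, and I should expect moi^1 to remove about half the dTgs1 too. Either insert lacking active dTgs1 could give me living but sluggish larvae, which I would then be calling normal.

I'll inject the complete fragment under the tubulin promoter, which is known to rescue. Before handing over the line, I'll confirm that loading-corrected dTgs1 returns to control levels on replicate westerns, and that the larvae crawl as well as wild type of the same background.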